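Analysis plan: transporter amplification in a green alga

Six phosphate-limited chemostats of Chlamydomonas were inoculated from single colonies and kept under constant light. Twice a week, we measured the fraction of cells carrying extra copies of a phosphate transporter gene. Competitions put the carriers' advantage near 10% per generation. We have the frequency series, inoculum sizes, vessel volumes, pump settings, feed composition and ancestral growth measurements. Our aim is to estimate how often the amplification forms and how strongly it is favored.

The formation rate will come from an explicit chemostat model. At this strength of selection, a Wright–Fisher fit can recover the selection coefficient, s, while inflating the rate roughly three- to fivefold, with credible regions that exclude the truth. Matching effective population size does not prevent this. Timing errors are absorbed into the rate, so the curves still fit well.

1. We will model ancestors, amplification carriers and other beneficial mutants. Each grows at gᵢ = rᵢS/(S + k), with dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Here x is cell density, r maximum growth rate, S vessel phosphate, S₀ feed phosphate, k the half-saturation constant, D dilution rate and Y yield. Selection is s = ln(2) × (r_carrier/r_ancestor − 1).

2. Simulations will begin at inoculation and draw Poisson numbers of divisions, washouts and mutations in short steps. Generations, each lasting ln(2)/D, will be counted from the experiment's own zero point.

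3. We will train a spline-flow neural posterior estimator on 50,000 simulations from broad log-uniform priors, then repeat with independent training sets to check stability.

4. Each vessel will be fitted separately. If late reversals distort the early fit, we will retain only the initial sweep. We will also vary the assumed rate and benefit of competing mutations.

5. We will simulate chemostat trajectories with known parameters near our estimates, fit both models, and record estimated-to-true rate ratios and interval coverage. The expected bias rests on limited evidence and may differ for algae. Testing Wright–Fisher on its own simulations would conceal it.

6. We will report the chemostat estimates, and divide any Wright–Fisher rate by our measured ratio. Rates will be described as model-dependent, since the competitions validate only s.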